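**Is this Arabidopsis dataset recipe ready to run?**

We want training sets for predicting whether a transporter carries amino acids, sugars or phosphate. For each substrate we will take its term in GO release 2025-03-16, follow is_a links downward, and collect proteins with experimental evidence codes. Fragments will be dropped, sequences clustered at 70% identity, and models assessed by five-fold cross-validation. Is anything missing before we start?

**Best answer**

Each label rests on two claims: that the protein belongs to a narrow category, and that the narrow category belongs inside a broad one. Your filter tests only the first. Wherever membership passes along such a chain, a mistake in the second claim turns perfectly good records into false positives, however strict the filter is.

For you, the untested claim is the is_a link, and one of those links is known to be wrong. Your release makes glutamate-gated ion channel activity (GO:0004970) a descendant of amino acid transmembrane transporter activity (GO:0015171). Glutamate opens these channels, and inorganic ions flow through. Any Arabidopsis glutamate receptor-like protein with an experimental annotation there will be counted as an amino acid transporter. Expect few, but your model would be rewarded for getting them wrong.

Add a review of the terms before collecting sequences. List each root and its descendants with their definitions and directly annotated proteins. For every term that contributes, check that the definition requires the substrate to cross the membrane. Remove the whole GO:0004970 branch from the amino acid class, and prune the other two classes only if a term fails. Collect by direct annotation to the allowed terms, retaining any protein with separate, valid transport evidence. Once a family table shows known transporters present and unsupported receptors absent, run it.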